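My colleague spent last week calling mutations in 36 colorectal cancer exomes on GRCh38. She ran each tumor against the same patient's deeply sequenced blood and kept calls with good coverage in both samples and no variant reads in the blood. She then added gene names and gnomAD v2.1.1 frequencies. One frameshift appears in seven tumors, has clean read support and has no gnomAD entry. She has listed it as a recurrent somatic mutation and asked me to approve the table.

The entry can stand. A blank in an old gnomAD release is a concern when population frequencies are what separates inherited from acquired variants, because even common alleles can be missing and slip through. Here, each patient's own blood made that distinction. An inherited frameshift would have appeared in those well-covered normal samples, whatever the database contained. The frequency column played no part in the decision, so refiltering against newer or additional databases is unnecessary for this conclusion. Approve the table and report the frameshift as somatic in seven tumors.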